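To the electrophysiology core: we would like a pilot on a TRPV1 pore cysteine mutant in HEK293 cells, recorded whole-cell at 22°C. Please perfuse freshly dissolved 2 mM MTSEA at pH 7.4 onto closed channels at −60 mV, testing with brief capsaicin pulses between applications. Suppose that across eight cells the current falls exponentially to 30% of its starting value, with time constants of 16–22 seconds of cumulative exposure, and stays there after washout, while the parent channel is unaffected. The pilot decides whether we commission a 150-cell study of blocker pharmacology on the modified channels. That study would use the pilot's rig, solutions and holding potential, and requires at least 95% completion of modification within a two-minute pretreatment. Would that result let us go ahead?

The slowest cell sets the conservative estimate. With a time constant of 22 seconds, two minutes provides about 5.5 time constants, or 99.6% completion. Reaching 95% requires only a time constant of 40 seconds or less, so there is nearly a twofold margin in rate.

The remaining 30% of current might look like incomplete modification, but it is a plateau that further exposure does not reduce. That is the expected behaviour when a small charged adduct lowers conductance or opening without abolishing it. Current cannot establish that all four cysteines in each tetramer have reacted, but it does show that the functional change has reached its endpoint, which is the practical criterion for this pretreatment.

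Capsaicin desensitisation or rundown could mimic a decline, but the unaffected parent and a consistent plateau across eight cells argue against both, and the parent also controls for effects on native cysteines. Persistence after washout argues against reversible block. The rate could mislead if modification depended on channel opening, but reagent is applied to closed channels and capsaicin only between applications, so cumulative exposure should translate to a continuous pretreatment. Although MTSEA can cross membranes, that matters mainly for deciding from which side it reaches the cysteine, which this study does not need to know. Voltage, solutions and perfusion all carry over unchanged.

The one thing that could drift in a larger study is reagent age. MTSEA hydrolyses at pH 7.4 with a typical half-life on the order of ten minutes, so a reservoir shared among successive cells could use up the margin.

That result would justify going ahead with the 150-cell study, with high confidence, keeping the two-minute pretreatment and dissolving MTSEA immediately before each cell is treated.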